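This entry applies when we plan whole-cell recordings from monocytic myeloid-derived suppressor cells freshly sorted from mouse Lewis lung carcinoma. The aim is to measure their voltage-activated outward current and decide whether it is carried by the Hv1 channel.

1. Try tails in a few cells first. Currents are often under 100 pA and may not give reliable reversals. If so, keep the cells and continue.
2. Ramp from −60 to +150 mV over two seconds, at pH 6.2 inside and 7.4 outside.
3. Subtract each sweep's own line, fitted between −60 and −30 mV, to remove leak. Read near +145 mV, where the current is large.
4. Acidify the bath, because Hv1 current shrinks reversibly.
5. Finish with 200 µM ClGBI, expecting about three-quarters block.
6. Identify Hv1 from both responses, and report selectivity as unmeasured.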